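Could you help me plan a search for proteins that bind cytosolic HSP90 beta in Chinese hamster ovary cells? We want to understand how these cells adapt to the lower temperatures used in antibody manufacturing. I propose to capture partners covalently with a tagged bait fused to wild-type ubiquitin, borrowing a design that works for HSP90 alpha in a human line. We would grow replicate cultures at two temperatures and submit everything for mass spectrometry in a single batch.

Choose the ubiquitin variant before you commit that batch. You are changing both bait and cells, and even a change between close relatives can empty a partner list. In human U2OS cells, wild-type ubiquitin makes a productive trap with HSP70 but gives hardly any significant partners with HSC70. The K48R variant, with arginine replacing lysine 48, gives HSC70 hundreds or more. Your HSP90 beta fusion may well be fine as drawn, but the alpha construct cannot tell you so.

1. Build HSP90 beta with K48R ubiquitin as your preferred candidate. Build the wild-type fusion too, with the same promoter, tag and linker.

2. Make a control for each by removing the two glycines at the end of ubiquitin. These ΔGG proteins cannot conjugate, and they show what purifies without covalent trapping. Keep K48R in the mutant's control, and verify all four by sequencing.

3. Express the set in small parallel cultures of your hamster line, under the conditions you intend to study.

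4. Blot the lysates for the tag. Note how much bait each construct produces and whether the active traps form a ladder above the main band.

5. Carry out a pilot purification from equal amounts of lysate. Probe for a few known partners, such as CDC37 or a client kinase, using antibodies that recognize the hamster proteins.

6. For each partner, compare the signal from the trap with that from its own ΔGG control. Retain the wild-type design only if this enrichment is about as good as with K48R. If both are poor, sort out expression and recovery first, and draw no conclusion about how many partners the chaperone has.

7. Use the selected trap and its matching control for every replicate at both temperatures.

Start the four small cultures as soon as the plasmids are ready, and scale up K48R once it shows clear enrichment.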